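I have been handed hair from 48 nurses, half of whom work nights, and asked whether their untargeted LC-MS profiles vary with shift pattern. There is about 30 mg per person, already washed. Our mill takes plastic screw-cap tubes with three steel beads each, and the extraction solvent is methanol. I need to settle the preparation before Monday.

My instinct is to keep everything in one tube and save powder. But what will that tube be like after milling? The beads will have scratched it, and methanol will draw contaminants out of the scuffed plastic, however good the brand.

So I am choosing between two losses. If contaminants suppress a metabolite's signal, no blank correction brings it back. If I leave powder behind, the balance tells me how much I still have. I will take the loss I can measure.

I will dry the hair to constant mass, mill it dry, and pour only the loose powder into a fresh, tared tube, with no beads, scraping or rinsing. Methanol goes in after weighing. Each reported value will be intensity divided by milligrams transferred.

Blanks will get milled and mock-transferred too, and a feature must reach three times its blank level to stay. I don't know how much this helps with our tubes, since the supporting evidence is slim. Comparing feature counts and summed signal in blanks with and without the transfer should tell me.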